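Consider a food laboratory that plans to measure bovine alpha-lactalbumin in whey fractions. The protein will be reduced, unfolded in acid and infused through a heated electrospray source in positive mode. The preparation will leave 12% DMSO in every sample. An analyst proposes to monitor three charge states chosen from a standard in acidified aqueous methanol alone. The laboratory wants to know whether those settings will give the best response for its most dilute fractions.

Question 1. Why might the proposed settings give a weak response?

They come from a different solvent, and DMSO can redistribute signal among charge states. When acid-unfolded horse myoglobin or cytochrome c receives DMSO just before spraying on a heated-source Q-TOF, average charge decreases above about 3%. Near 15%, it is around one to three charges lower. Highly charged ions fade while less charged ones grow at higher m/z, so fixed windows can lose signal without any overall suppression. For alpha-lactalbumin this is a reason to check, as it is a different protein and results also differ between laboratories.

Question 2. How should the analyst find out what happens in this system?

The analyst should infuse a standard without DMSO, followed by one with 12% prepared like the samples. After a flush to clear lingering DMSO, the first standard is repeated. Protein concentration, acid and source settings must match. Every scan should span the whole envelope with a margin on both sides, wider towards high m/z.

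The average charge of each spectrum is Σ(zI)/ΣI, where z is the charge and I its intensity. The difference between the DMSO-free averages indicates ordinary variation. A larger shift in DMSO, in either direction, calls for new windows, while a smaller one leaves the originals in place.

Question 3. Suppose the DMSO-free averages were 12.1 and 12.2, and the average in DMSO were 10.7. What should the laboratory do?

A fall of about 1.5 would far exceed the 0.1 between repeats, so the windows should move. The analyst would total each group of three adjacent states in the DMSO spectrum and take the largest. Their positions follow from m/z = M/z + 1.007, using the average mass of the reduced protein without its bound calcium, which acid releases. The laboratory should measure both its standards and its whey fractions in those windows, at 12% DMSO.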